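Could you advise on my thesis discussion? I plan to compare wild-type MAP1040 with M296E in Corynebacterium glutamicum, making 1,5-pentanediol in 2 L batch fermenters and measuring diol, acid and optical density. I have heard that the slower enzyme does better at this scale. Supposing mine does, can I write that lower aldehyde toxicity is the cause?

You can call it the most likely cause, but no more. The performance itself needs no qualification: M296E has around a tenth of wild-type efficiency and looks average in flasks, yet in batch it gives about 1.5 times the titer, double the cell density and no residual acid. A slower reductase might also spare ATP and NADPH, and your three measurements would not separate that from reduced toxicity.

I would make two additions. First, include wild type on a weaker promoter and run all three strains in duplicate. If both low-activity strains win, you have support for reducing activity under either explanation, and a reason to try further variants across a range of speeds. Keep slow ones with normal flask titers, even when they leave acid.

Second, chemically trap and measure aldehyde throughout each run. Lower levels ahead of the growth difference would strengthen your interpretation without excluding a cofactor contribution.

If your result is as supposed, write: "M296E improved batch production, most likely by limiting toxic aldehyde accumulation, although reduced cofactor demand is an alternative."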